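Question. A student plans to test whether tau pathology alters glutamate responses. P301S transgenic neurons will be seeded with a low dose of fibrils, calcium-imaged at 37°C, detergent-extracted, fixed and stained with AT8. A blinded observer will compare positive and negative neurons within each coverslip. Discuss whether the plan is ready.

Model answer. The plan treats a lack of signal as meaningful after a treatment that removes material. Such treatments can carry off the weakly attached part of the target along with the background. For example, EDTA, added to help a probe reach bacterial walls, can abolish labelling of some species, possibly by removing the layers that it binds.

Here detergent spares inclusions but removes soluble phospho-tau. Neurons with early pathology could join the negative group, making a real impairment look small. Blinding cannot correct that.

The plan needs a pilot, because extraction can conceal widespread seed-induced AT8 staining, although evidence across laboratories is mixed. The student should fix seeded and unseeded P301S cultures in detergent-free 4% paraformaldehyde, then permeabilise and stain. If AT8 discriminates, recorded cells should be scored unextracted as inclusion-bearing, early-pathology or apparently unaffected. If it is high regardless, as can happen with viral overexpression, MC1, pFTAA or extraction should define just two classes. Both routes require comparing the responses of inclusion-negative neighbours with those of unseeded P301S neurons.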